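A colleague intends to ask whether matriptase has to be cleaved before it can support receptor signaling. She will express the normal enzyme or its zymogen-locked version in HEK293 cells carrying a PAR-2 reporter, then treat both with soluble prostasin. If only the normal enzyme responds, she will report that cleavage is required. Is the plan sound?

Zymogen-locked R614Q matriptase signals in these cells when active, membrane-anchored prostasin and HAI-1 are coexpressed, although it looks dead with soluble prostasin. Her plan would therefore deliver the wrong conclusion alongside a convincing wildtype control.

She should add wells cotransfected with full-length, active prostasin to the same plate as the soluble treatment, with equal HAI-1 plasmid throughout. Each format needs matching wells without matriptase as its baseline. A mutant response confined to cotransfection means that the soluble treatment missed real activity. Approve the plan once those wells are included.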